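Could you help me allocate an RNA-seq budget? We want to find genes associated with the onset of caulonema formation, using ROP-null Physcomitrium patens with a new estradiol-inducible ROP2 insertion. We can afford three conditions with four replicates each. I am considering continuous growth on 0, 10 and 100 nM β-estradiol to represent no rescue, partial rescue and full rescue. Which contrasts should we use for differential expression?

Choose the contrasts after a plate pilot, because 10 nM may be well past partial rescue. Inducible ROP2 can move from occasional tip growth at 0.2 nM to some caulonemata at 0.4 nM, with nearly normal growth below 1 nM. A roughly thirtyfold ROP excess impairs growth, so a poor colony could even represent overexpression.

Grow your insertion on 0, 0.02, 0.2, 0.4 and 0.9 nM, plus the 1 µM that some lines need for full induction. Include wild type with solvent and with 1 µM. Score filament types everywhere and measure transcripts at the two highest doses, dividing transgene abundance by the summed wild-type ROP abundance. Try extra doses around the first appearance of caulonemata, and explore 1 nM to 1 µM if the top plate improves expression or rescue.

Select the low doses by microscopy. If, as is likely, each small step adds too little transcript for RT-qPCR to resolve, selecting by Ct would merge distinct states.

Sequence the uninduced line, a dose giving filaments without caulonemata, and the lowest dose reliably giving caulonemata. Make the last two your main contrast.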